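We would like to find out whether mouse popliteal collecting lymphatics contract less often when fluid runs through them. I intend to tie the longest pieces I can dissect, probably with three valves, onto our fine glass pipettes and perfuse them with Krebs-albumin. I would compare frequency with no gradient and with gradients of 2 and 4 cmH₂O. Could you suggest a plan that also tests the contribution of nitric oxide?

First establish that your preparation can reveal a flow response, by trying two-valve segments alongside your longer ones. In rat duodenal-region mesenteric lymphatics on 100 µm pipettes, pieces with three or four valves rarely slow at these gradients, while most two-valve pieces do, although that comparison is not like-for-like. For mice this is a reason to check, and narrow pipettes may also hide inhibition, so use the widest resistance-matched pair that fits.

Equilibrate at 3 cmH₂O and 37°C for 45–60 minutes. Hold inlet/outlet pressures at 3/3, 4/2 and 5/1 cmH₂O for two minutes apiece, then require at least 75% of baseline amplitude within ten minutes back at 3/3. Check the endothelium of nonresponders with 1–10 µM acetylcholine. A flat trace alone would not show that mouse vessels ignore flow.

Leave out L-arginine, because in supplemented rat vessels the slowing often survives nitric oxide synthase blockade. Adopt whichever unsupplemented preparation responds reliably, and retest each vessel after 20–30 minutes in 100 µM L-NAME.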